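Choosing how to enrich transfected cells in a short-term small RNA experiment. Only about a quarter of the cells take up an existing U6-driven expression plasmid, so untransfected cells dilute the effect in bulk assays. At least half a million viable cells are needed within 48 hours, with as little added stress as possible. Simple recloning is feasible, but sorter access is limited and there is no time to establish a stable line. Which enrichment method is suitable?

I'd use magnetic selection for a surface marker. Clone truncated human LNGFR (CD271) into the plasmid under a moderate promoter such as PGK, then capture the cells with antibody-coated microbeads. It takes about an hour, is gentle, and often gives 80 to 90% purity or better. Use truncated CD4 if your cells already express CD271.

Such combined vectors often work well, but check small RNA expression or knockdown against the original plasmid, since a neighbouring Pol II cassette may reduce U6 output in either orientation. If it drops, or to skip cloning, co-transfect one part marker plasmid with four parts U6 plasmid, as most marked cells will receive both.

Transfect enough to harvest 6 to 8 million cells per condition. At 25% positive and 50% recovery, that gives 750,000 to a million. Separate at 24 to 36 hours, detaching with EDTA or Accutase to preserve the marker and straining out clumps. Stain a small aliquot for purity, and run a second column if needed. Put the non-targeting control through the same procedure.

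If you can get a sorter slot, GFP sorting is better when you need a defined expression level. Puromycin is cheaper for many samples, typically at 1 to 3 µg/mL from 24 hours, but killing may be incomplete by your deadline and it adds translational stress.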